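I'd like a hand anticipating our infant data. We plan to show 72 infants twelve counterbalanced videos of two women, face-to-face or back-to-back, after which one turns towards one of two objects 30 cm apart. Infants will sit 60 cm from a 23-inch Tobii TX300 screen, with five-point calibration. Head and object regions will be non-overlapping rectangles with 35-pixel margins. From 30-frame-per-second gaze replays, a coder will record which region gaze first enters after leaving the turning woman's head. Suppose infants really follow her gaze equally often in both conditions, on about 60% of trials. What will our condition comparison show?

Hand coding could introduce bias, because the coder can see whether the women face each other. However, recording which predefined rectangle a gaze marker enters leaves little room for judgement. Creating a ten-point difference would require about one trial in ten within a condition to be miscoded in the same direction, far more than occasional borderline frames should allow. Frames 33 milliseconds apart are also sufficient to order infant fixations, which last several times longer.

Tracking error is the other candidate. Objects 30 cm apart at 60 cm are separated by about 28 degrees, whereas infant calibration error is roughly 1–2 degrees. The margins add about one degree of tolerance. Some looks may fall just outside a region, but confusing the two objects should be rare, and with counterbalancing there is little reason for such losses to favour one condition.

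The comparison should therefore show gaze following on about 60% of trials in both conditions, with a difference near zero. With six trials per condition and 72 infants, the standard error of that difference would be roughly 3–4 percentage points, somewhat more after trial loss. A gap of a few points would be ordinary sampling variation, and a nonsignificant condition effect is the expected result.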